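A modeller of bacterial gene circuits would naturally assume that enough repressor brings every promoter down to one background. Yet T7 promoters in E. coli keep working under saturating repressor, possibly because polymerase slips in after DNA replication. The stronger the promoter and the more plentiful the polymerase, the larger the leak. In general, whatever escapes a block grows with the amount pressing against it.

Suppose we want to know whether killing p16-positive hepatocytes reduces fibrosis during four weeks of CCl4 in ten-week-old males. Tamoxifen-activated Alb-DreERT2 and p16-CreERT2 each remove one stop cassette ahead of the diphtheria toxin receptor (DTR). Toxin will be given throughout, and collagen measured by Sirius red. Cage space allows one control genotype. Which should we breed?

This design also trusts one block to hold against a large supply, so a tiny failure rate could matter. The lox-flanked stop corresponds to the repressor, and the hepatocyte population, opened at its other stop by Dre, supplies the scale. Repeated toxin can cause mild fibrosis without any Cre, probably through read-through. Controls lacking Dre escape this, making ablation look less helpful than it is. Unlike the circuit, the mouse offers no calibrated leak term, so the background has to be reproduced in animals.

1. Breed littermates carrying Alb-DreERT2 and DTR, without p16-CreERT2.
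2. Give them exactly the experimental tamoxifen, toxin and CCl4 schedules.
3. Pilot this genotype without CCl4, with and without toxin, measuring ALT, cell death and collagen.
4. Score fibrosis by zone. CCl4 mainly injures zone 3, so extra collagen in zones 1 and 2 suggests the artifact.
5. Report that the p16 knock-in remains unmatched.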